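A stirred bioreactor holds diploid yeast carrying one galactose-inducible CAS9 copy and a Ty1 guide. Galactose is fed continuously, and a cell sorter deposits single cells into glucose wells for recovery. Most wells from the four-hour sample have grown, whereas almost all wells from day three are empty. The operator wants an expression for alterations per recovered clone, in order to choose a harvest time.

Let D(t) be a lineage's alterations after cutting for time t. Harvesting at T suggests D(T). However, cutting probably also drives CAS9 loss, at time L, giving D(min(T, L)). Lineages that keep cutting mostly die, so late survivors usually carry D(L). This no longer grows with T, and it exceeds zero because damage accompanied the loss.

Expect roughly three alterations at either harvest. Since wells needed = clones wanted / surviving fraction, waiting costs around a thousandfold more wells. Harvest at two to four hours. L remains unmeasured, so check by sequencing both samples.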